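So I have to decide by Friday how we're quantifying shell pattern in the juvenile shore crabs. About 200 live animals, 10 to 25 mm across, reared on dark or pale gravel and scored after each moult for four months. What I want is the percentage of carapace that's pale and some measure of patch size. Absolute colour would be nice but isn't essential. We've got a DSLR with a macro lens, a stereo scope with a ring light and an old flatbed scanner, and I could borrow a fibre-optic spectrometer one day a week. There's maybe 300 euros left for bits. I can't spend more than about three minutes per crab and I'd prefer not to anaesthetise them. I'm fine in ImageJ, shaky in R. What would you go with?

I'd use the DSLR and macro lens, and threshold the pictures in ImageJ. The spectrometer can't measure patches, the scope may not fit your largest crabs, and the scanner needs them upside down and still.

- Spend the money on a copy stand, two diffused LED lamps at 45 degrees and a small colour chart, which also gives you repeatable colour.
- Brush each crab gently and place it in a small dish, just covered with seawater at tank temperature to remove glare. A foam collar will confine lively ones.
- Shoot RAW at about f/11, 1/125 s and ISO 400, then lock the settings. Include an ID, the chart and a scale at carapace height. Allow two minutes per crab.
- Photograph at a fixed interval after moulting, say three to five days.
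- Export linear TIFFs, normalise to a grey patch, outline the carapace and apply one threshold throughout. Area Fraction gives percentage pale, and Analyze Particles gives patch sizes, which you should express relative to carapace area.

Avoid automatic thresholds for each image, as they find pale patches even on uniformly dark crabs. Before Friday, try 20 crabs spanning your range, photographing each twice to check repeatability. If the patterns prove too graded to threshold, use granularity analysis in the free micaToolbox for ImageJ.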